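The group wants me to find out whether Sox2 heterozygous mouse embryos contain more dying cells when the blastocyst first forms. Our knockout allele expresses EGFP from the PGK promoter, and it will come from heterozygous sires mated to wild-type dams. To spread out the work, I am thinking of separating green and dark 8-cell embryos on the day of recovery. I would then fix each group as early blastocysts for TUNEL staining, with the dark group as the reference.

I have the sort a day too soon. Paternally inherited PGK-EGFP at mouse Sox2 stays weak until the blastocyst stage, so my dark 8-cell group would hold carriers as well as wild types. That would blur any difference in cell death. I will instead sort live early blastocysts at day 3.75, just before fixation.

First I need one pilot from the same cross. I will photograph individually housed embryos at day 3.75 and daily through the late blastocyst stage, using identical settings. Each gets a bright or dark call before its PCR genotype is read. Later, in routine collections, a green share consistently under half will be my cue to genotype the dark embryos.

My benchmate, reading this, asks, "So if you wait that extra day, can you count on catching them all?"

No, I can't. Day 3.75 is a workable sorting time for this line, but its miss rate hasn't been pinned down. If the pilot's first calls match PCR, I will sort by colour. If they don't, I will keep the early blastocyst endpoint and genotype every embryo after scoring it.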